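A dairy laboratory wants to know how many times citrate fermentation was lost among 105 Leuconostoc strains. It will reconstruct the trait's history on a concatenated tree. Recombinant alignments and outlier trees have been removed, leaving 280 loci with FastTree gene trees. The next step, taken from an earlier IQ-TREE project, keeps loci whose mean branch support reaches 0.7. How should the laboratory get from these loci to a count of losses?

First rebuild the gene trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Each support comes from comparing a branch's likelihood with those of its rearrangements, so it depends on the model and program. FastTree's supports run much higher, possibly through poorer model fit. Higher supports give higher means, so 0.7 can pass nearly everything where IQ-TREE might pass half. Therefore apply 0.7 to the IQ-TREE score, sum of internal supports / (100 × number of internal branches), including zeros. Concatenate the passing loci and count losses on their tree.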